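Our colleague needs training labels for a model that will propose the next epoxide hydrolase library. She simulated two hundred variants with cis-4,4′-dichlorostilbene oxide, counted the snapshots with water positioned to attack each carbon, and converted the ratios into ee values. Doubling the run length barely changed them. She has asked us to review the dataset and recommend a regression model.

A model fitted now could learn to favor the wrong enantiomer. With aryl groups on both reacting carbons, even converged counts can perform at chance, apparently because the decisive crowding and orbital alignment arise only in the transition state. Relabel an affordable subset, chosen regardless of counts. Optimize both competing transition states in 300–350-atom DFT clusters, then use ee ≈ tanh(ΔΔE/2RT), where ΔΔE is the unwanted minus the wanted energy. Validation remains limited, so first reproduce measured variants of both preferences, and trust signs more than magnitudes when training.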